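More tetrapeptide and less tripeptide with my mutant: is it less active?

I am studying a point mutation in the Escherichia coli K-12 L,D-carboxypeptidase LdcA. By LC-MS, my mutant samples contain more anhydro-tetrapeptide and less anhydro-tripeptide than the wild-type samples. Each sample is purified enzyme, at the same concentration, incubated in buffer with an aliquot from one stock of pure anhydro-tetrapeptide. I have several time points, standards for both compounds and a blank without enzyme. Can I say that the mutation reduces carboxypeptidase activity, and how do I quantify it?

Read the two peaks as substrate and product, and compare the enzymes by their initial rates.

That reading becomes unsafe when the fragments are extracted from cells. There they derive from wall turnover, and a strain lacking a periplasmic L,D-transpeptidase can show the same shift because its wall contains fewer tripeptide stems. Separating that from failed cytoplasmic trimming takes UDP-MurNAc-tetrapeptide measurements, a wall profile and a comparison with import blocked. You supplied the same pure substrate to purified proteins, so no wall contributes to your peaks and you need none of those experiments.

Work up the assay in the ordinary way.

1. Convert peak areas to concentrations with a separate standard curve for each compound, since they may ionize differently. Stay within the linear range of both curves.

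2. Subtract any tripeptide found in the blank. Check that the tetrapeptide consumed roughly equals the tripeptide formed, as it should when the enzyme simply removes the terminal residue.

3. Plot product concentration against time and fit the early, straight portion, ideally before about a tenth of the substrate is used. If wild type has already passed that point at your first sample, shorten the incubation or dilute the enzyme. This matters most, because a late measurement lets a slow mutant catch up and understates its defect.

4. Calculate specific activity as slope × reaction volume ÷ enzyme mass. Relative activity in percent is 100 × mutant specific activity ÷ wild-type specific activity.

5. Repeat with independent protein preparations, and report the spread together with substrate concentration, pH and temperature.

A reproducibly lower rate lets you state that the substitution reduces L,D-carboxypeptidase activity under those conditions. If you also want kcat and Km, measure initial rates over a range of substrate concentrations and fit the Michaelis-Menten equation.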